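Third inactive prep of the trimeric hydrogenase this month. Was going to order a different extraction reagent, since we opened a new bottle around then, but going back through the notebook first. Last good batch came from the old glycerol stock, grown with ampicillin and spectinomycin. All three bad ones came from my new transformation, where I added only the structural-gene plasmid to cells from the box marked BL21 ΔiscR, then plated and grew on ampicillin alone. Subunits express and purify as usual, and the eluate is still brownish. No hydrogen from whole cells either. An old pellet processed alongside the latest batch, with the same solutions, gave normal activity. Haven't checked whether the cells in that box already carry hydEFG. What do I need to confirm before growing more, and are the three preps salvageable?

My best bet is that the new cells lack hydEFG. The good stock needed spectinomycin, presumably for the maturase plasmid, and I neither added that plasmid nor selected for it. Even if it was there initially, it could have been lost. The active old pellet clears the extraction reagent, and the brown colour fits ordinary iron-sulfur clusters without a complete H-cluster.

I need to confirm the marker on the plasmid map, then streak the box cells, new transformants and old stock on spectinomycin and run colony PCR for the maturase genes. If they are missing, I'll return to the old stock or introduce both plasmids, keeping both antibiotics throughout. If they are present, I'll check maturase expression and sequence the structural plasmid. Either way, I'll test a small culture for whole-cell hydrogen production beside the old stock before scaling up.

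The three preps may be salvageable if the active-site [4Fe-4S] cluster is intact. I can incubate an aliquot anaerobically with about a tenfold excess of the synthetic azadithiolate diiron mimic for an hour at room temperature, desalt and assay. An anaerobic lysate containing HydEFG, with the required substrates, is a more laborious alternative. Iron and sulfide alone won't build the missing site. I'll keep the preps frozen anaerobically, but unless I can borrow the mimic, regrowing will be quicker.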